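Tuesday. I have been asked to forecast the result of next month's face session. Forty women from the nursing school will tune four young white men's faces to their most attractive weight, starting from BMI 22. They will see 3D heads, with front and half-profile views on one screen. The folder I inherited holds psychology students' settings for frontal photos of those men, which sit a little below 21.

My first instinct is to copy the photo mean and worry about the new raters. But similar raters barely shift the optimum, while this change of display should raise it by roughly one and a half units. I'll add 1.4 and forecast about 22, meaning no slimming at all. That correction is thinly supported, so I'll also have each woman do both formats in randomized blocks, average the 3D-minus-photo differences, and test each format against 22 separately.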